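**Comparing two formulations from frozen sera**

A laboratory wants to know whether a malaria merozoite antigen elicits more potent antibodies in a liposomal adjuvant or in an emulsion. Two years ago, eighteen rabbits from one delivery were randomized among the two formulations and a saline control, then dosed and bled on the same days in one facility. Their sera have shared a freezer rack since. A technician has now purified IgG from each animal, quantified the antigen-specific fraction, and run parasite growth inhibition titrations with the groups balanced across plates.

Stored sera can mislead when they stand in for a comparator group in a later immunization. Potency per microgram of specific IgG can differ two- to threefold between rabbit cohorts given an identical vaccine, and assaying the samples side by side leaves that difference intact. Such a comparison needs a freshly immunized comparator.

Here, however, both formulations went into one randomized batch of rabbits on the same days. No cohort difference separates the groups, and their storage history is shared. The frozen sera are sufficient, and the ordinary analysis can proceed.

For each well, multiply the total IgG concentration by that rabbit's specific-to-total IgG ratio. Fit a four-parameter logistic curve to inhibition against log specific IgG, and interpolate the concentration giving 50% inhibition, the EC50, for each vaccinated animal. Report any rabbit that never approaches 50% as a lower bound.

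Compare the groups on log EC50, then back-transform to obtain the geometric mean ratio and its confidence interval. The formulation with the lower EC50 has the more potent antibodies, although a nonsignificant difference would not establish equivalence.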